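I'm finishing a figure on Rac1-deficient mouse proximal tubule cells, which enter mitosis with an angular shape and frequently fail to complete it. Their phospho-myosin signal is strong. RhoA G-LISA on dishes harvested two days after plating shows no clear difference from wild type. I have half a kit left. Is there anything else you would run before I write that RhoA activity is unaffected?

Spend those wells on synchronized cells. Rac1 loss can activate RhoA just before mitosis, and your dishes mostly contained cells at other stages, which would mask it.

For each genotype, assay an asynchronous culture, a double thymidine G1/S culture and, above all, a G2 culture held in roughly 9 µM RO-3306 for 16–20 hours. Verify enrichment by DNA content. Lyse cold as the block ends, before the mutants can race into mitosis. Compare genotypes within each condition in three independent experiments. The G2 effect is not established across cell types, so let all three comparisons determine your wording.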